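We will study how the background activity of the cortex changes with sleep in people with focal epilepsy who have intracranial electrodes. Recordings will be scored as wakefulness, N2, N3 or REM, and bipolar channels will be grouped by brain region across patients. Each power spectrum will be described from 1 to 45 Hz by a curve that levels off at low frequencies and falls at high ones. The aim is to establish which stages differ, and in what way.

**Primary outcome.** Stages will be compared by knee frequency, which locates the bend in the curve. The curve's exponent is the obvious outcome, but in such recordings it is nearly the same in N2, N3 and REM. Used alone, it would make these stages look alike, although the knee is clearly lowest in N3 and a straight-line exponent separates all three.

**Spectra.** We will use Welch's method with 15-second Hamming windows and 50% overlap.

**Models.** Each spectrum will be fitted twice in specparam. The knee model is log10 P(f) = b − log10(k + f^χ), where b is the offset and χ the exponent. Knee frequency is k^(1/χ). The fixed model sets k to zero. Both fits will allow up to eight peaks, 1–12 Hz wide, with minimum height 0 and threshold 2.

**Model comparison.** Within each stage we will calculate BIC = N·ln(MSE) + p·ln(N). N counts frequency bins, MSE is the mean squared error, and p is three per peak plus two for the fixed model or three for the knee model. Lower BIC wins, with gaps under 2 counted as weak evidence.

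**Interpretation.** Extra slow-wave power or a steeper low-frequency slope could pull a fitted knee down, so we will also fit lines well below and well above it. These rules will apply:

- Where the fixed model wins, we will use its exponent.
- Otherwise, we will report a knee shift if low-frequency plateaus exist and upper slopes match across sleep stages.
- If either condition fails, we will give both slopes and treat the knee as descriptive.
- If either side offers too little range to check, the knee will also remain descriptive.

**Reporting.** The main table will list knee frequency by region and stage, with the knee-model and fixed-model exponents in adjacent columns.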